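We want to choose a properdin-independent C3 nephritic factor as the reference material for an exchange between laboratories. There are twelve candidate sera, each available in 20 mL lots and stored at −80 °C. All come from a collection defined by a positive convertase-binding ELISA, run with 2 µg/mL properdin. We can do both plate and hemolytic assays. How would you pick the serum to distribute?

Consider what admission to that collection required: clearing a threshold, once, in the presence of a modest amount of a modulator. Such a rule admits both samples that barely respond to the modulator and samples that lose much of their signal but started high. It also leaves open whether whatever remains bound does anything.

Your modulator is properdin, at less than its concentration in blood. Some nephritic factors stabilize convertase in serum only when properdin is blocked, possibly because the two compete, although that is unproven. Most of these still pass an ELISA like yours. Choose on that basis and you could send everyone an inhibited antibody as their standard of independence.

Remaining ELISA-positive with properdin doesn't establish independence, so choose by function. Mix each candidate equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Run time courses with and without Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum. Shortlist the sera that exceed healthy-donor cutoffs in both conditions, and confirm that their purified immunoglobulin works comparably in normal and properdin-depleted serum. Then titrate properdin in the ELISA, using zero, 0.5–4 µg/mL and higher, and ship that curve with the functional results.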